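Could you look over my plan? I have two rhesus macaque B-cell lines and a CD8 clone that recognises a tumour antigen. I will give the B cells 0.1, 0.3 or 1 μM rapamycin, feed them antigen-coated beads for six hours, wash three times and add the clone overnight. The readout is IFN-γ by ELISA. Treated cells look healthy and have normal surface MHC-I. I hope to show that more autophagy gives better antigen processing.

Add a minimal-peptide arm at every dose, including vehicle, in both lines. Rapamycin-treated B cells can elicit less IFN-γ after thorough washing, even with peptide that needs no processing. Normal viability, uptake and MHC-I do not exclude this, so plan for a decrease.

Titrate beads and peptide to similar responses below the plateau, since excess peptide can conceal suppression. Within each experiment, calculate R = drug response / vehicle response for each antigen, then D = ln(R for beads) − ln(R for peptide). Test D against zero across experiments. If both arms fall and D is near zero, suspect general suppression. Assuming suppression scales both arms equally, credit processing only with a difference that labelled-bead uptake cannot explain, and confirm it with another perturbation.

Estimate the standard deviation s of D in a pilot. Detecting a log effect d takes about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05.

Check carryover by adding supernatant from washed, treated cells to the clone with untreated, peptide-loaded presenters. The evidence is limited and comes from human lines, so let your pilot show whether macaque cells behave alike.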